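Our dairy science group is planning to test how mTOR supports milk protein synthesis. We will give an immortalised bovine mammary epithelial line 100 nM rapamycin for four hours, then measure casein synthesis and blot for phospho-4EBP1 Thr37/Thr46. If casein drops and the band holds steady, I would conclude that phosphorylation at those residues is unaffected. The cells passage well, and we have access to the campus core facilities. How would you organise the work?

That conclusion needs separate measurements of singly and doubly phosphorylated 4EBP1, because your antibody binds both. High-dose rapamycin drives the single form up and the double form down in human gastric carcinoma cells. In bovine cells at your dose, regard that as a possibility that a steady band cannot exclude.

Start by adding blots for 4EBP1 pSer65/pThr70, RPS6 pSer235/pSer236 and total proteins. Expect phospho-RPS6 to fall, and check your drug and dosing if nothing does.

To answer the Thr37/Thr46 question, passage cells six times in light or Lys+8/Arg+10 medium. Give the heavy culture rapamycin and the light culture vehicle. Lyse in 9 M urea with phosphatase inhibitors, combine equal protein, reduce, alkylate, dilute and digest with trypsin. After C18 cleanup, capture peptides on beads carrying your antibody, with separate beads for total 4EBP1. Linear-mode MALDI shows the forms about 80 Da apart, each with its own heavy/light ratio.

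Compare casein synthesis with both ratios, and report the forms as unchanged only when both stay near one after correction for total 4EBP1.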